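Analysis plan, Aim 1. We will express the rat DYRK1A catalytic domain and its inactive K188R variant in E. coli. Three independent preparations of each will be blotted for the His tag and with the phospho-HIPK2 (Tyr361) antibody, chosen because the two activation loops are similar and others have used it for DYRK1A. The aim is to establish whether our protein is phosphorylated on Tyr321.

A band confined to wild type at equal loading will be scored as tyrosine autophosphorylation, residue unassigned. K188R loses every autophosphorylation site together, and this antibody also recognizes bacterially expressed DYRK1A-Y321F, so neither loop similarity nor precedent establishes specificity.

We will express Y321F in parallel and screen candidate antibodies on all three proteins. An antibody will support assignment to Tyr321 only if its signal disappears in Y321F while a general phosphotyrosine blot shows that the mutant still autophosphorylates. If none qualifies, we will map the site by tandem mass spectrometry.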